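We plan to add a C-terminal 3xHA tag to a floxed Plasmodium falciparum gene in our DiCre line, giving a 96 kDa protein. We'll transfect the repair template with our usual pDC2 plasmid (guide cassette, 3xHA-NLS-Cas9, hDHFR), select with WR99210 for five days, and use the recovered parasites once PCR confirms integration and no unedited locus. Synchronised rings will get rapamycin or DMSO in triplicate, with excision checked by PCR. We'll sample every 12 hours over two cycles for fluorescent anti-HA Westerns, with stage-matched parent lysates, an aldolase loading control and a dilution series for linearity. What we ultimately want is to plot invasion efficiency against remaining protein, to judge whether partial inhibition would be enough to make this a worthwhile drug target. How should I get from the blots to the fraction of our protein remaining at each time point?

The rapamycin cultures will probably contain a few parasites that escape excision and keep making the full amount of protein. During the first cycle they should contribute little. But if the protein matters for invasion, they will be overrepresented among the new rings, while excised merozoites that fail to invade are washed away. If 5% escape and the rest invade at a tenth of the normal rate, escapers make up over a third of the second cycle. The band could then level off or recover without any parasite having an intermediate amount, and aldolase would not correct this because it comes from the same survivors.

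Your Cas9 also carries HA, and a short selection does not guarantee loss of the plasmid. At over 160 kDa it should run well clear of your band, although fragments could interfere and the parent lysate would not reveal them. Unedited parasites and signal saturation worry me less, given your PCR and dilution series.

What would such a fragment do to your plot if it ran near 96 kDa? Rapamycin would not remove it, so it would put a floor under the signal. Parasites with none of your protein could then seem to fail at invasion while retaining a good share of it, making the target look far easier to drug than it is. Neither aldolase nor the dilution series would expose that error.

I would therefore run the time course in a clone shown to lack Cas9, with no plasmid by PCR and no full-length Cas9 on the uncropped blot. Before starting, confirm in that clone that the 96 kDa band is present with DMSO, absent from the parent and depleted after excision.

The fraction remaining is then the background-subtracted band divided by aldolase, relative to the same ratio in the paired, stage-matched DMSO culture. Report it as a population average, and use first-cycle schizonts for the invasion plot, since escapers will not yet have been enriched.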